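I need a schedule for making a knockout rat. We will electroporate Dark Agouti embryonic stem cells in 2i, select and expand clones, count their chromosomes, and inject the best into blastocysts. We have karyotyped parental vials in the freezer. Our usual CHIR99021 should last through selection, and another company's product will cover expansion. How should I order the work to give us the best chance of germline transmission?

Chromosome counts in rat ES cells depend partly on which CHIR99021 the cells have grown in. A different source can leave half or more aneuploid in as few as three passages, despite equal purity labels and normal growth. Aneuploidy works against germline transmission, and your schedule would reveal it only after every clone had been exposed. Put about a week of culture, plus karyotyping time, ahead of electroporation.

1. Reserve proven inhibitor and unexposed parental vials. Decide the minimum euploidy you need for injection and the largest drop you would accept.
2. Thaw one karyotyped vial and divide it between the old and new products, each at 3 µM with 0.5 µM PD0325901.
3. Passage every 48 hours, at least three times.
4. Karyotype about 55 metaphases per culture, preferably on coded slides. This should usually reveal a 25-percentage-point loss of euploidy.
5. Subtract the new euploid fraction, b, from the old, a. With 55 spreads each, the approximate 95% confidence interval is (a − b) ± 1.96 × √[a(1 − a)/55 + b(1 − b)/55]. Record supplier and lot beside the counts.
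6. Reject the new product if euploidy clearly falls. If the answer is unclear, repeat with another thaw and more metaphases. If both cultures are poor, examine the stock, shared reagents and spreads, remembering that a sixth to a third of cells may be aneuploid even in good inhibitor.

Then target, select, expand and karyotype your clones as planned. Should any cells meet a product that proves harmful, restart from unexposed ones, because recovery after exposure isn't established.

Use the new product for expansion only if it meets your minimum and the interval excludes an unacceptable drop. Otherwise, secure enough proven inhibitor to reach injection day before you electroporate.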